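A strong response in one part of a sample shrinks when it is measured together with parts that respond differently.

Melon seeds from one lot produce early and late sprouts, and salt can raise a particular compound in just one of those groups. A chemist who mixes the harvests sees only a weakened version of that rise.

Likewise, oxygen-free respiration can thicken the bacterial film on a well's floor. If stain from that film is dissolved along with stain from a heavy ring at the liquid surface, the reading hardly moves.

**Exercise**

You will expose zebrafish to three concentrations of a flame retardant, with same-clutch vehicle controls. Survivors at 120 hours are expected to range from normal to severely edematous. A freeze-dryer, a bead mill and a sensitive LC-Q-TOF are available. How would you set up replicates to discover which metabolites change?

**Solution**

The survivors are not interchangeable, so blending them would let the least affected damp the signal. Edematous larvae correspond to the responsive sprouts or the floor film, and control-like larvae to the remainder. A pronounced shift in some fish would pass for a small, universal one.

Whether one fish is enough material is a separate, empirical matter. It can give as many quality-filtered features as ten, but findings vary among laboratories, so test one, two and ten first. Barring a clear loss, use one scored larva per replicate in 500 µL of 80% isopropanol. Include 8–12 per condition, spanning the phenotypes, and confine pooling to quality-control samples.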